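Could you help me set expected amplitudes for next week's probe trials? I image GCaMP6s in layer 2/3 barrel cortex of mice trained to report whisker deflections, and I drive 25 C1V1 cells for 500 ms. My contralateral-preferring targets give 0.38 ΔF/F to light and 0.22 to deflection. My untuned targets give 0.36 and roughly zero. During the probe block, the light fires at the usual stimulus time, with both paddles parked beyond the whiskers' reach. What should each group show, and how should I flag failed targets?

Use your light-only values, which are about 0.38 ΔF/F for the contralateral-preferring group and 0.36 for the untuned group.

Tuning changes the prediction when photostimulation coincides with whisker input, which recruits inhibition. Well-driven cells then reach roughly the sum of their separate responses, while untuned and ipsilateral-preferring cells come in about 0.1 ΔF/F under theirs. Your paddles cannot touch the whiskers during the probe block, however. There is no deflection response to add and no deflection-evoked suppression to subtract, so an ordinary calibration will do.

1. At the start of the session, register the field to your reference image and confirm that the stimulation spots sit on the intended cell bodies.

2. Keep the power per cell, the duration and the number of targets the same as in your calibration. Collect a few fresh light-only trials, since expression and window clarity can change over a week.

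3. Mix blank trials into the probe block, and leave enough time between trials for GCaMP6s to return to baseline.

4. Calculate ΔF/F with the same baseline, neuropil correction and response window as before. Exclude any frames contaminated by the stimulation laser, and drop the matching frames from blanks.

5. Compare each target's probe responses with its blank responses. Choose a success criterion in advance, such as exceeding the 95th percentile of blanks on at least half of the trials, and apply it to every cell regardless of tuning.

6. Plot each cell's probe mean against its calibration mean, and summarise the difference for each session. The points should scatter around the identity line.

If the whole ensemble drops, inspect focus, alignment and delivered power first. If only a few cells drop, check their spot positions and baseline fluorescence, and flag those that still miss your criterion after realignment.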